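A crystallographer who sees awkward X-ray data around a trifluoromethyl group may assume that it simply sits in several orientations. Usually it does. Yet during weeks of crystal growth in wet ethanol, the group can become a carboxylic acid. The evidence is limited, but such a crystal contains a different compound.

A veterinary scientist might likewise blame a cow for its feeble neutrophils, when the blood has merely spent the working day in a refrigerator. These white cells begin dying within hours, even chilled. In both cases, something trusted to stay unchanged has altered before anyone measures it.

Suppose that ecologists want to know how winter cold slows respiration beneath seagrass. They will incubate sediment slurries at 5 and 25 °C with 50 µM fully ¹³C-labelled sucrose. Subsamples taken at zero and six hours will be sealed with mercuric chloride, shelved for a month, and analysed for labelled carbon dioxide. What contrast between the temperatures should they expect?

The month on the shelf corresponds to the weeks of crystal growth or the day in the refrigerator. Wherever change remains possible, delay shifts a sample towards its products. Here the trust rests on mercury, but even about 4 mM sometimes fails to stop sediment metabolism.

Cold bottles should respire less, leaving more sugar for any survivors in their six-hour vials. Those readings could creep towards the warm ones, making winter seem unimportant. Respiring just a tenth of the original sucrose adds 60 µM of labelled carbon.

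Unlike the altered crystal, this product is identical to the genuine one, so detecting it takes bookkeeping. At each sampling, including zero, immediately freeze 2 ml unpoisoned at −20 °C, and later measure its labelled sucrose. Multiply the loss since time zero by twelve, the carbons per molecule. Reject and report any companion vial whose excess ¹³C tops that figure by more than the combined measurement error.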